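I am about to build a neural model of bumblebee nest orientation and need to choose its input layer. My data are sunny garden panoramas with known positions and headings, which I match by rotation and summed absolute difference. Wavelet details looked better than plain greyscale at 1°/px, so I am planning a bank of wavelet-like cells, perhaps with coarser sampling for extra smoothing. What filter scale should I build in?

First zero the sky in all stored and test panoramas, keep other intensities, check that sky-to-foliage contrast shrinks, and rerun the pixel match. Your wavelets already suppress uniform sky, which may explain their whole advantage. At 1°/px, pixels treated this way can jump from near last to matching edges and beating wavelets. Justify the filter bank on performance only if it surpasses them. Start at 0.5°/px, because wavelets gain from fine distant detail, which smoothing destroys. This pattern comes mainly from simulation, so confirm it in your garden before fixing the architecture.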